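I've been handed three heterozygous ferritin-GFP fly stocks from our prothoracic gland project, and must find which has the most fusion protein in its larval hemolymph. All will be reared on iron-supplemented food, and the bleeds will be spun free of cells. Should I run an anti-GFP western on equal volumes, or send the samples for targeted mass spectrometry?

Hemocyte contamination needn't concern me, given the spin.

I do hesitate over following a heavily loaded carrier by its tag, since tag abundance can say little about what gets delivered. Ferritin-GFP may go unseen in glands that apparently use ferritin iron, perhaps because each tag accompanies about a thousand atoms, or because it obstructs entry. A question about supply would call for rescuing iron-starved glands.

Both problems could apply to these very stocks, but I'm ranking the fusion itself, in the circulation. The iron inside a cage doesn't change its GFP band, and fusion that a gland refuses still counts as circulating fusion.

The western will do, and costs less. I'll run three independent bleeds per stock and compare full-length bands within the linear range.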